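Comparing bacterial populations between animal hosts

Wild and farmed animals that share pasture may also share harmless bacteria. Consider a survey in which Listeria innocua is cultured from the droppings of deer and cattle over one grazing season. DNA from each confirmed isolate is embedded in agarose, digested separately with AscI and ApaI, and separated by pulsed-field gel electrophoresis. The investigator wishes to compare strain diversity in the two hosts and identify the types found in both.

Conventional practice admits only isolates with both fingerprints, which assumes that failed digests occur at random. In L. innocua, however, ApaI failure can belong to a whole clone. Losing a dominant clone makes the remainder look more diverse and may conceal a type shared between hosts.

Begin instead by clustering all acceptable AscI profiles, using the Dice coefficient, UPGMA and a position tolerance of 1.5%. Repeat each failed ApaI digest once from a fresh plug, including a control of known ApaI susceptibility. If the control is cut and the plug yields an AscI pattern, renewed failure is recorded as "ApaI non-typeable". This designation, which differs from "not tested", forms the second half of the pulsotype, and the isolate enters every calculation. Matches of this kind rest on one enzyme, so representatives should be sequenced.

The frequency of such clones in grazing animals is uncertain. Tabulating failures by AscI type and by run helps distinguish a strain property from a technical fault. Where both enzymes work, ordinary two-enzyme typing remains suitable.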